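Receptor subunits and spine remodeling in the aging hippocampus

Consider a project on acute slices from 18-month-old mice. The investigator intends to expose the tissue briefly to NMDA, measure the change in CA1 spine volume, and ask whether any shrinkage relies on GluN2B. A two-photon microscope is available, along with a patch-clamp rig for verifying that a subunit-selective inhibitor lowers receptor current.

A fall in current does not prove that the signal for shrinkage has been interrupted. In slices from mice about 25–35 days old, shrinkage requires agonist binding to GluN2B and signaling by its cytoplasmic tail, and it continues when the pore is blocked. The familiar inhibitor Ro 25-6981 can cut current by half in that tissue without protecting spines. The competitive GluN2B antagonist conantokin-G reduces the volume loss from roughly 15% to a few percent.

The same pattern is not established at other ages, so an aging study should compare the drugs directly:

1. Interleave slices assigned to vehicle, Ro 25-6981 and conantokin-G. The juvenile regimen for conantokin-G is 2 µM, supplied continuously from 40 minutes before recording.
2. Collect baseline images and perfuse 20 µM NMDA for 3 minutes.
3. Measure the same spines for the following hour, and compare each drug with vehicle.

Protection by conantokin-G alone means that the choice of inhibitor determines the conclusion. In that event, report both outcomes and retain GluN2B as a candidate, however well Ro 25-6981 reduces current.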